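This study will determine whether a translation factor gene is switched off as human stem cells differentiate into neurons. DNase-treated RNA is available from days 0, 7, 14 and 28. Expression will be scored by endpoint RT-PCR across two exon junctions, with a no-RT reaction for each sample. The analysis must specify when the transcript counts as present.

The usual rule would count any correctly sized, RT-dependent band as positive. We will require sequence identity too, because transcribed retrocopies can retain both primer sites and produce that band even when the parent is silent or deleted.

Before scoring, we will query the reference and alternative human assemblies with the spliced mRNA. All close intronless matches, including those inside other genes, will be aligned with the parent regardless of their database expression status. If none matches the primers, the usual rule will stand.

Otherwise, we will select a restriction site unique to the parental amplicon and run every product cut and uncut. A sample will count as positive only if the diagnostic fragments appear. Pure parental product must digest completely in the same run. Several clones of resistant product will be sequenced and assigned to genomic loci. If no site exists, we will use primers whose 3' ends match parent-specific bases.

We will not infer copy abundance from resistant bands, because endpoint PCR is poorly quantitative and heteroduplexes can escape cutting.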